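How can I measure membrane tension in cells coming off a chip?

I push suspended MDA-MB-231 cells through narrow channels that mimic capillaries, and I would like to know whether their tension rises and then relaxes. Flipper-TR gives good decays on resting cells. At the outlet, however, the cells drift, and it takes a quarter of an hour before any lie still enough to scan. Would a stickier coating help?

Best answer: Even on sticky glass, the cells may relax while you find and scan them. Fix them at the moment you care about, since lifetime differences can persist in cells that were stained alive.

Load 1 µM probe for 40 minutes at 37 °C before the run. Take an untreated aliquot, one that drips directly into fixative, and one rested for ten minutes. The outlet-to-fixative delay matters most, so keep the tubing short. Give each 4% paraformaldehyde for 15 minutes at room temperature, rinse twice and settle on poly-L-lysine glass. Image the equators at a consistent time after fixation, fit two exponentials, and report the component with most photons.

Alongside, fix cells in full-strength PBS and cells still swollen in half-strength PBS. The swollen ones should read higher. If they don't, a flat chip result tells you nothing, and you should fix sooner or image live. This check matters because support comes from just one cell line.

Look for a rise that fades with rest, perhaps a few tenths of a nanosecond, and report it relative to your fixed controls.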